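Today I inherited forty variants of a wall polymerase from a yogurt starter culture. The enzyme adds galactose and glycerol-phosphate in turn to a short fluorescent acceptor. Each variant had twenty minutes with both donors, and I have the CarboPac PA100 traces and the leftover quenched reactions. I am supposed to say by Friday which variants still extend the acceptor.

I can't sort these by late peaks. Galactose pulls a short acceptor earlier on anion exchange and glycerol-phosphate pushes it later, so five or more repeats can leave it almost where it began. I would be calling slow variants dead.

The leftovers need to go on a 25% polyacrylamide gel, mixed with an equal volume of 2 M sucrose. First I'll check that known short products separate from the acceptor, since single-repeat resolution isn't assured. Every gel gets unreacted acceptor, and I also need wild-type, no-enzyme, no-acceptor and single-donor reactions. I'll image fluorescence, then stain with Alcian blue and silver. Staining is the established readout, but the tag should help with the shortest chains.

A variant counts as active if its ladder or smear depends on acceptor and differs from both the starting material and the single-transfer products. Doubtful ones get an overnight incubation with a hundredfold donor excess, because the column can recognize long polymer. This cancellation is documented for only one enzyme family and column type, so I'll inject my short standards too.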